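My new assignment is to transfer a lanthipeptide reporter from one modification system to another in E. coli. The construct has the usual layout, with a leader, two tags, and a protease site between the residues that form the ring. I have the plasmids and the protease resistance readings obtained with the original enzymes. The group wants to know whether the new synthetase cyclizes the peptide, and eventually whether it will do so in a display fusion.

What will the new enzyme actually encounter? It binds the leader, but it has to work on a core that includes my tags and linkers. Changing only the leader assumes that it tolerates all those additions. A FLAG reporter that NisBC cyclizes readily can give nothing with ProcM, even though ProcM accepts many natural cores. I could end up discarding a perfectly good enzyme.

My first and most important job is therefore to read through everything downstream of the leader, looking for concentrated charge near the ring. If the destination is ProcM, I will start with His6 and HA, which is more neutral than FLAG and can rescue cyclization. Any existing FLAG version goes alongside, and I should be ready for it to fail.

For the measurement, I will capture through one tag and detect the other after factor Xa or mock treatment. Percent resistance is 100 times the digested reading divided by the mock reading.

I need background values from a culture without synthetase and from separate alanine mutants of the serine and cysteine. I also want a serine-to-threonine variant. Dehydrated threonine closes less readily by itself, so resistance that drops but persists would point to enzymatic cyclization.

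If nothing rises above background, I will swap charged tags before touching the ring. Only then will I try a natural substrate and check for dehydration, which removes 18 Da per site. Ring closure is invisible in the intact mass, so that needs fragmentation.

Finally, I must repeat the assay in the display format. For phage, I will join the precursor through a linker to pIII's C-terminus, which waits in the cytoplasm with the enzymes. A Sec-exported N-terminal fusion probably leaves too soon or cannot be exported once cyclized.

I should not overstate the charge explanation. It rests on one tag swap, with no known threshold, and either dehydration or cyclization could be blocked. FLAG might work farther away or with another enzyme, which a direct comparison would tell me.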